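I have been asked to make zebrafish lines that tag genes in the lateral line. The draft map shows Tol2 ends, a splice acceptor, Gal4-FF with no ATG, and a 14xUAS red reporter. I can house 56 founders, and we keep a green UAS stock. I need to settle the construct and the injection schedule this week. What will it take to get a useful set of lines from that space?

The activator matters most, so I will start there. With Gal4-VP16, 56 preselected founders should give me about eight lines across all tissues. With Gal4-FF I should expect two or three at best, and I could easily have none in the lateral line. If the likeliest explanation holds and Gal4-FF barely drives the reporter, I would be discarding trapped fish without knowing it.

The draft looks safer, but very bright Gal4-VP16 lines can make larvae with no evident abnormalities. For any fine behavioral measurements, I will still compare carriers with their noncarrier siblings.

A reasonable schedule is to inject 25 pg of plasmid plus 25 pg of transposase mRNA into one-cell embryos, then keep the brightest 20–30% of survivors on day three. I will cross the adults to our green stock. Red with matching green means a gene trap, while red alone in a tester carrier means an enhancer trap.

Anyone wanting Gal4-FF should first see it beside Gal4-VP16 in injected embryos. I am redrawing the map with Gal4-VP16.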